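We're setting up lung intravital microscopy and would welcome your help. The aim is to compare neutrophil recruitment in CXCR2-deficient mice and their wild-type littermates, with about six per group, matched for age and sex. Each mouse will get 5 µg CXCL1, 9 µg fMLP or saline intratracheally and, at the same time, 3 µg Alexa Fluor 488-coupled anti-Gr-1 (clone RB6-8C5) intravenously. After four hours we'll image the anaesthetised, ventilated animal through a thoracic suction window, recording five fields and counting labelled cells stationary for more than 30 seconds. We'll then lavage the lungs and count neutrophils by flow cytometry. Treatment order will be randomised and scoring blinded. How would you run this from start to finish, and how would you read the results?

Intravenous anti-Gr-1 labels circulating neutrophils within minutes, and more weakly labels Ly6C-high monocytes. RB6-8C5 is also a depleting antibody, but depletion typically uses roughly 100 µg or more. Your 3 µg is an ordinary imaging dose, given equally to every group for only four hours, so it is unlikely to distort the comparison appreciably.

Instil and inject under brief anaesthesia, staggering mice to keep the interval constant. At four hours, re-anaesthetise, ventilate, keep the animal at 37°C and apply the gentlest suction that stabilises the lung, roughly 20 to 30 mmHg. Record five equal-sized fields with good blood flow for a few minutes each. Then euthanise, lavage with a fixed volume of cold PBS and EDTA, and record recovery. Use counting beads and gate neutrophils as CD45-positive, CD11b-high, Siglec-F-negative granulocytes, remembering that bound Gr-1 can reduce Ly6G staining.

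Average fields within each mouse, compare each stimulus with that genotype's saline baseline, and test the genotype-by-treatment interaction. Imaging measures retention in the lung, while lavage measures arrival in the airspace.

Wild types should show increases in both with either stimulus. Knockouts should respond little to CXCL1. Because fMLP uses formyl peptide receptors, a preserved response would show that their neutrophils can still migrate, while a reduced one would suggest that CXCR2 contributes downstream. Increased arrest with few lavage neutrophils would point to impaired crossing.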